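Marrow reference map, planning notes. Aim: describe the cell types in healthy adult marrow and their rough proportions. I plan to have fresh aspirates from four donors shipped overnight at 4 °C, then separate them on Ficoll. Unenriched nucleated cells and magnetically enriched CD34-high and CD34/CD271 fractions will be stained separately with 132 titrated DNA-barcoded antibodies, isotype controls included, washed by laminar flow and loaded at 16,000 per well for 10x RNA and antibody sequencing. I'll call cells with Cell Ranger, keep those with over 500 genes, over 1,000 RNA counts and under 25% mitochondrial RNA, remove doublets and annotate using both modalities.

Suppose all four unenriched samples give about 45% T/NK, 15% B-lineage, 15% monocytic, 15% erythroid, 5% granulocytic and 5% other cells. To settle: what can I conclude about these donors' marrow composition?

I can conclude which cell types were recovered, but these percentages won't be the donors' marrow composition. Granulocytic cells normally make up roughly half or more of nucleated marrow cells, so 5% implies heavy selective loss. Ficoll sends most neutrophils and their later precursors into the pellet, even in my "unenriched" samples. Those remaining are fragile after shipping and RNA-poor, so many will fail capture, cell calling or my thresholds. Losing them inflates everything else roughly twofold, and blood dilution may raise T/NK further. Agreement between donors doesn't help, since all share the processing. I'll report proportions of recovered mononuclear cells and get composition from differential counts on fresh, first-pull aspirates.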